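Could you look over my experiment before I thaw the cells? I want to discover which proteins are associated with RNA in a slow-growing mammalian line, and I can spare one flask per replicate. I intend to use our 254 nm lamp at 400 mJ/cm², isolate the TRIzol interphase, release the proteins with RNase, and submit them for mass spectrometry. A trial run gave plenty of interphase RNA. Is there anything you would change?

I would swap the lamp for 0.1% formaldehyde in PBS. Give it 10 minutes at room temperature, add 125 mM glycine for 5 minutes, and extract as planned. Plentiful RNA can hide poor protein recovery, since a few UV links suffice to move a transcript. Gentle fixation should give you far more protein per flask. Its selectivity has had only narrow testing, so blot both preparations: SRSF1 should appear only after RNase, and actin and histone H3 should stay out. Save UV for establishing whether your best hits touch RNA directly.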